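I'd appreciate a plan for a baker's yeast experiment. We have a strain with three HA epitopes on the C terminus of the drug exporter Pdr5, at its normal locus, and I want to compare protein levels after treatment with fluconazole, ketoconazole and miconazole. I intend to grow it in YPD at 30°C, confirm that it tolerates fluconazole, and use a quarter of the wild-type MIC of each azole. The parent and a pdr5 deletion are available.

Extend that tolerance test to all three azoles, because your tag may affect them unequally. In Bacillus subtilis, putting His6 on the C terminus of VmlR makes cells about eight times more sensitive to retapamulin with no change for its analogue tiamulin. A loss that large would turn your quarter-MIC treatment into twice the MIC.

Grow parent, HA strain and deletion side by side in replicate doubling dilutions of each azole, wide enough to bracket all three endpoints. Divide the parent's MIC by the HA strain's for the penalty, and the HA strain's by the deletion's for the resistance it still supplies.

Wherever the HA strain lands in the middle, measure PDR5 transcript induction in it and the parent at several doses that permit growth. A good margin over the deletion does not demonstrate a normal response.

With clear protection and matching transcripts, the strain may serve as it is. Start with it, titrate each azole against its own growth and blot signal, and compare later mutants with it. With little protection or diverging transcripts, try another tag and repeat the MICs.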